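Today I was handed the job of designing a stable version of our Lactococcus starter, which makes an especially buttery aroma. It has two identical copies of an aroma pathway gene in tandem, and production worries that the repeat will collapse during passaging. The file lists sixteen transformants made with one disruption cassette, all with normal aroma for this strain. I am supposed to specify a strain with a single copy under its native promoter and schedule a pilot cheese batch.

This design assumes that the native copy can supply the aroma alone. The sixteen clones support that only if some have lost the second copy. Identical targets can yield mutants at wildly different frequencies, so all sixteen might have lost the first. I could be about to remove the very arrangement that makes this starter useful.

Before specifying anything, I will assign each cassette to a copy. I will amplify from beyond its insertion site to the unique upstream flank, then separately to the repeat junction, checking that both repeats remain.

If a verified second-copy knockout keeps its aroma, the design has support. If there is none, the pilot waits while I attempt that knockout with a junction-anchored arm, which may or may not work.

Meanwhile, I will look for a strongly transcribed gene reading across the junction without a terminator, and for transcript far above twice the single-copy level. I will also compare promoterless, native-promoter and junction-plus-promoter reporters, watching their growth. A stronger junction signal would argue for preserving that region, though it would not prove the second copy essential for aroma.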